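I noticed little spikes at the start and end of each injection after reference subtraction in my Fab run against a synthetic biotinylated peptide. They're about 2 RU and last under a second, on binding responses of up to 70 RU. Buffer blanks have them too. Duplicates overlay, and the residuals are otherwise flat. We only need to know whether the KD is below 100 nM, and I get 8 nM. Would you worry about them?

No, I wouldn't. The sample reaches the reference and active flow cells a fraction of a second apart, so subtraction commonly leaves a brief spike at each end of the injection. Seeing them in the blanks fits an injection artifact.

With overlaying duplicates and otherwise flat residuals, 2 RU blips won't move an 8 nM KD anywhere near your 100 nM cutoff. Subtract the buffer blanks if you haven't already, and exclude a second or two around each transition if you want a tidier fit. You can report the Fab as comfortably passing, with no need to rerun.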